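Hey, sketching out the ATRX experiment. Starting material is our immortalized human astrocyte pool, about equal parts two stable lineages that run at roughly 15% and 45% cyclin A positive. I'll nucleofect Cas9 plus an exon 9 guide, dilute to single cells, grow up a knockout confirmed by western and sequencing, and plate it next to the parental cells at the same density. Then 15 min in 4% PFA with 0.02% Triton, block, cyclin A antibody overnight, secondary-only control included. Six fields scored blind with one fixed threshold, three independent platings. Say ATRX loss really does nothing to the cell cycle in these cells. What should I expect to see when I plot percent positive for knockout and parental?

Going through what each step does to these cells, the one that matters most is the dilution. Besides isolating an edited genome, it picks one of your two lineages. The parental pool averages about 30% cyclin A positive, but a single founder belongs to either the 15% or the 45% lineage, and because those states are stable, its descendants will stay there. That builds in a difference of about 15 percentage points, as large as a convincing phenotype. Nucleofection and growth from a single cell may also favour one lineage, so the odds needn't be even. The western and sequencing will confirm ATRX loss without revealing any of this.

The fixation deserves a look too, because 0.02% Triton is light permeabilisation for a nuclear antigen, while detergent present during fixation can release some soluble protein. Either could lower the counts, and the secondary-only control wouldn't show it. But both samples get the same treatment, and to create or erase a gap this large it would have to act very differently on them. If this stain gave you the 15% and 45% figures, it is already working well enough.

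So if ATRX does nothing, expect the parental cells near 30% and the knockout near either 15% or 45%, looking like a halving or a 1.5-fold increase. The parental value may creep upward with passage if the 45% lineage grows faster. Your three platings will probably agree nicely and may give a significant difference, because they all resample the same clone.

I'd subclone first and edit within a characterised clone from each lineage, comparing several knockouts with non-targeting-guide clones taken through the same steps. Alternatively, compare efficiently edited and control bulk pools soon after ATRX protein disappears. If you already have the knockout clone, re-express ATRX in it. Under your assumption, the matched comparisons will show no difference and re-expression will change nothing.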